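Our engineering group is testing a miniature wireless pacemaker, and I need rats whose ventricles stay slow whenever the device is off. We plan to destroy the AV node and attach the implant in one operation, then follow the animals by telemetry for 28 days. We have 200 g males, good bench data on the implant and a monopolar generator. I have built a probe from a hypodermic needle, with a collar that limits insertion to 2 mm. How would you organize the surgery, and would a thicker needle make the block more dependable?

Rebuild the probe first. The collar controls depth, but tissue will still cling to the energized needle and can tear open when you pull back. You could lose half your rats to hemorrhage. A thicker needle may give more immediate block without solving the bleeding. You can reach the node through intact tissue, provided the tip is narrow enough to miss the aorta. At 2 mm across, it will usually touch that vessel and kill the rat.

Cut about 3 cm of straight 0.8 mm wire, polish the end into a smooth dome and secure it to your pencil with insulating tape.

With the rat anesthetized, ventilated and given analgesia, open the right third intercostal space. Hold the auricle aside with a pointed cotton swab, which avoids the slipping and injury that forceps or stitches can cause. You will see a fat pad between the auricle and aortic root. Let the dome sit on the muscle between that pad and the aorta. Do not press it in, and keep a visible gap from the vessel.

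Use coagulation mode at 25 W for 3 seconds or 20 W for 5 seconds. The ECG should show a slow, steady ventricular rhythm unrelated to the P waves. If it does not after a minute, give one more application. Attach your electronics afterward, and watch closely for two hours, when deaths and recovered conduction are most likely. If you see bleeding, inspect tip width, finish and position first.

Read five-minute ECGs with pacing off on days 7, 14 and 28, and use longer unpaced telemetry to look for intermittent conduction. Expect a lower ejection fraction, and verify nodal scarring with trichrome against unpowered shams.

Some groups do succeed with needles, and 0.8 mm is not a proven optimum. Run a small pilot, counting lasting block among all operated rats, before committing your implants.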